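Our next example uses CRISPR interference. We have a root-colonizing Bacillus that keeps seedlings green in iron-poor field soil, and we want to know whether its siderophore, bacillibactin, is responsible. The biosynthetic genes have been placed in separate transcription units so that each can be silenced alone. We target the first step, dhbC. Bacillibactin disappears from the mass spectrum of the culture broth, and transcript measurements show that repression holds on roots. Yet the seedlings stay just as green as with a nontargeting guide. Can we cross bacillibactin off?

Block the assembly step, dhbF, in the same strain before you cross off anything. Your first guide cuts the internal supply of dihydroxybenzoate, but the enzymes that build bacillibactin from it are still working. Other soil organisms release that compound, so your cells may be borrowing it. Silencing a gene leaves this route open just as deleting it would, and more pots would only repeat the ambiguity.

So put three strains into that soil, carrying the nontargeting, early and late guides. Then grow the same three in low-iron medium, with and without a harmless dose of dihydroxybenzoate. Include solvent alone and the compound without cells. Measure iron binding, but measure bacillibactin itself too, because the precursor also binds iron.

What would borrowing look like? Only the late knockdown gives paler seedlings, and feeding restores bacillibactin in the early knockdown but not the late one. If both knockdowns leave plants green, and the late block is tight, bacillibactin is probably dispensable there.

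Finally, restore dhbF with a guide-resistant copy, compare root colonization, and look for both compounds in soil. Rescue in a flask shows only what could happen underground.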